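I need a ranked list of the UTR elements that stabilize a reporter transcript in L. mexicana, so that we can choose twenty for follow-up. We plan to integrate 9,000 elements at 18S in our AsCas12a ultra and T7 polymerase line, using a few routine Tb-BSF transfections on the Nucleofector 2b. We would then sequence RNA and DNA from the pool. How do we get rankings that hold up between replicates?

Build each replicate with the Lonza Basic Parasite kit protocol, because reliable ranks require many independent integrants per element. In your line it gives roughly 1% transfectants, about twentyfold more per cell than Tb-BSF. A few routine transfections would leave scores resting on far fewer founders, and deeper sequencing cannot replace them.

Mix 10 µg of linear donor and 10 µg of T7-driven crRNA-4 template in 20 µL of ultrapure water. Add this to 10⁸ cells in 100 µL of kit reagent, and pulse once on X-001 in the supplied cuvette.

From a first library cuvette, immediately plate limiting dilutions for selection and calculate efficiency as −ln(empty fraction) ÷ input cells per well. For 500-fold coverage, each replicate needs 9,000 × 500 ÷ (10⁸ × efficiency) cuvettes, which rounds up to five at 1%.

Use the DNA reads to check representation and set aside scarce elements. Rank the remainder by normalized RNA-to-DNA ratio, and choose twenty that score highly in independently transfected pools.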